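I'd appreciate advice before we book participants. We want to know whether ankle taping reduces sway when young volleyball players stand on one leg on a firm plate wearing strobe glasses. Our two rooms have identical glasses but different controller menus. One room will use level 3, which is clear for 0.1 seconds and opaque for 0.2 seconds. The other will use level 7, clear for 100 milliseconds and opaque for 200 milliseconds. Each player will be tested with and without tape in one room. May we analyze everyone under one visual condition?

Yes, you may. Different levels need separate treatment when their timing differs. If the opaque phase grows while the clear phase stays fixed, the glasses block more vision and flicker more slowly, and the higher level cannot be assumed to be harder.

Your two menu numbers describe the same stimulus. Each cycle lasts 0.3 seconds, so occlusion is 0.2 / 0.3, or about 67%, and frequency is 1 / 0.3, or about 3.3 Hz. The glasses are identical too, leaving no difference in visual difficulty to rank.

Keep that timing throughout, and use the same stance, instructions and trial duration in both rooms. Have half the players in each room begin taped. Note every touchdown or abandoned stand, because leaving these out may conceal the poorest balance. Then subtract each player's untaped sway velocity from their taped value and estimate the mean difference with its confidence interval.

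Give the occlusion and frequency in your methods, and go ahead with a paired analysis under a single visual condition.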